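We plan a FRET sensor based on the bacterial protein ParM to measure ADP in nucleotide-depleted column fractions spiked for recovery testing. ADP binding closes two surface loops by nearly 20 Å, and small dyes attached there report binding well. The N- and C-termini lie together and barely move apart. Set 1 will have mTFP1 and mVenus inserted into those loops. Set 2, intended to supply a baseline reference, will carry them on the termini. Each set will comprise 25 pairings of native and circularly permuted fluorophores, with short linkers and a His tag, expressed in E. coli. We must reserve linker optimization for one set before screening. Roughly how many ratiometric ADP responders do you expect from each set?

The loops move nearly 20 Å and the termini barely move, which at first favors Set 1. But the evidence for those loops comes from small dyes attached to an intact chain. Set 1 instead interrupts that chain twice with domains of about 27 kDa, on short linkers, beside a cleft that must close. The sets therefore differ in whether ParM is likely to fold and bind, as well as in how far the attachment points travel.

Surface loops sometimes accept a fluorescent protein, but here both must do so together. Circular permutation changes how each barrel sits without removing its bulk, so the 25 pairings are not independent chances. If either site is intolerant, nearly all fail together, possibly while still fluorescing brightly.

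Set 2 leaves the binding fold intact. Its termini are close, which should give substantial starting FRET, and transfer depends on dipole orientation as well as distance. With short linkers, a modest rotation or altered packing against the closing protein can change the ratio. Permuted fluorophores sample exactly those geometries, so I cannot treat this set as an inert baseline. Many pairings will still be too mobile or poorly angled to respond.

The His tag and bacterial expression are common to both sets and shouldn't decide the ranking. ParM polymerization could produce FRET between molecules, but it is driven mainly by nucleoside triphosphates, making it unlikely with dilute sensor in depleted fractions. Competition from ATP is a minor concern for the same reason.

Counting a reproducible ratio change of at least five percent as a response, I expect about zero or one responder from Set 1 and about five from Set 2, mostly modest. I would reserve linker optimization for Set 2, checking hits against a matched buffer addition without ADP. I am moderately confident in that ranking and much less sure of the counts, which are forecasts from structural reasoning.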